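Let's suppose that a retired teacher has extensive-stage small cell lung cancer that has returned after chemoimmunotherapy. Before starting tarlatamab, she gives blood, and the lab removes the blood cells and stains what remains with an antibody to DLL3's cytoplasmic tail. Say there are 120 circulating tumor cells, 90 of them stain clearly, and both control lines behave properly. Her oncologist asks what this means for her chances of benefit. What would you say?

Start with the arithmetic. You divide the positive tumor cells by all the tumor cells, so 90 over 120 gives 75%. That is well above the 25% cutoff, and a high pretreatment score predicts response or stable disease.

Now, some of you will remember that this antibody and the drug bind on opposite sides of the membrane. When does that matter? It matters when you have lots of tumor cells and they fail to stain. Low scorers usually progress, yet a patient with such a slide can still respond, most likely because a splicing change has disturbed the tail while leaving the outer domain for the drug. For that patient, you would stain the extracellular domain before calling the target missing.

But look at our teacher's cells. Three quarters of them stain, and the controls are sound. The antibody is plainly finding its epitope, so there is no negative result to explain and no call for a second antibody or sequencing. Report a high score, and tell her oncologist that it supports going ahead with tarlatamab.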